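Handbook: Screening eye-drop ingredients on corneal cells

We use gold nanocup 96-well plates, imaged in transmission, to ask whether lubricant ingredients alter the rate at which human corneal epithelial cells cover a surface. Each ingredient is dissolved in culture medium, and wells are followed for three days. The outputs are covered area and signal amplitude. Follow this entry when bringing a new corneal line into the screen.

1. Choose the coating first, testing polyethyleneimine (PEI) against bare gold, poly-L-lysine and collagen IV. The sensor barely sees loosely attached cells. PEI at 100 µg/mL tends to be best for Caco-2, even with serum present, but findings across laboratories are mixed and corneal cells need their own check.
2. Apply 50 µL of sterile PEI per well, including blanks, for two hours at 37°C, then wash twice with sterile water to prevent toxicity. Adopt the lowest concentration giving saturated, consistent signals and healthy cells.
3. Read the baseline in warm medium containing the ingredient, because coating and solutes change refractive index.
4. Substitute 100 µL of matching cell suspension. Start at 20,000 cells and titrate, since 10,000 can leave signals sparse.
5. Capture frames every 15 minutes for 72 hours in the most sucrose-sensitive channel. Subtract mean cell-free background to isolate the cells, and stain to verify coverage.
6. Retain a few uncoated or collagen-coated wells, because PEI might bind charged lubricants such as hyaluronate or obscure their effects.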